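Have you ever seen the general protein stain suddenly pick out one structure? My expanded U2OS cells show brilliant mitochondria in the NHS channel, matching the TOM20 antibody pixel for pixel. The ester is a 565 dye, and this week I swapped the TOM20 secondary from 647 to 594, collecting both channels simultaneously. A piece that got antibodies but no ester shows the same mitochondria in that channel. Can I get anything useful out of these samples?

This is almost certainly your 594 secondary showing up in the NHS channel, as the piece without ester demonstrates. A 561 nm laser excites both dyes well and their emissions overlap heavily, so sequential scanning alone is unlikely to cure it.

The samples are still useful. TOM20 should be fine for mitochondrial shape wherever it clearly dominates, although some ester signal will leak into that channel too. Just don't interpret the mitochondrial NHS brightness or any colocalisation.

The quickest rescue is to reimage sequentially, collecting the ester in a narrow window around 570 to 590 nm and TOM20 above about 620 nm, with 594 nm excitation if available. Use the no-ester piece to see how much leak remains. For better separation, make an ester-only piece and use the two controls for linear unmixing. That can also rescue your existing images, provided they are unsaturated and the controls are acquired with identical settings.

Alternatively, stain the no-ester piece with a 405 or 488 NHS ester in plain PBS, at about 10 µg/mL for an hour or so, which should give you a clean pair straight away. For new gels, go back to the 647 secondary or use a 488.

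Expect some mitochondrial signal even after the fix, since they are protein dense, but it should fill the interior while TOM20 outlines it.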